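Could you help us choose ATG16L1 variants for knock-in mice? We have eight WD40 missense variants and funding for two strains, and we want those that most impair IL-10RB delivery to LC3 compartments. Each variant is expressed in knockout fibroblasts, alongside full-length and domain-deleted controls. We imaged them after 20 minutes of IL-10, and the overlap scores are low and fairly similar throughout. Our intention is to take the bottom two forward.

Picking the bottom two now could commit your mouse budget to noise. After IL-10 alone, even normal ATG16L1 gives little overlap, probably because each encounter ends quickly. Low scores therefore cannot identify defective variants.

First, rebuild the assay around bafilomycin A1 pretreatment, which lets the overlap accumulate. Its ability to block V-ATPase-driven lipidation is no reason to omit it, because this particular WD40-dependent signal persists.

Second, pilot the controls with 75–100 nM for one to two hours, followed by 30 minutes in drug plus 50 ng/ml IL-10. Keep the briefest treatment that distinguishes them convincingly. Without that distinction, postpone the selection.

Third, run the panel under those conditions with matched LC3B levels. Measure what fraction of each cell's receptor vesicles carries LC3, and tabulate vesicle totals separately. Include drug-only wells and a shifted-channel estimate of accidental overlap.

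Finally, calculate (variant − deletion)/(full-length − deletion), and choose variants that repeatedly fall near zero. Sensitivity to mild defects is unproven, so treat small differences as ties unless they hold across independent repeats.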